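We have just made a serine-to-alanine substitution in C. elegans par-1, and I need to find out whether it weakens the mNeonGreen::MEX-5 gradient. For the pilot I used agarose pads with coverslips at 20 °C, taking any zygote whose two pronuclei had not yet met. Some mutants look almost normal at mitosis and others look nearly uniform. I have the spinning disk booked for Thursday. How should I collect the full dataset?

Your entry rule admits zygotes that are still establishing polarity when the coverslip flattens them. Weak mutants can respond erratically to this while wild type tolerates it, so more embryos or matched handling will not fix it.

On Thursday, let them polarize in utero. Set everything up, dissect in M9, mount on 2% agarose, and note the moment of coverslip contact. Check transmitted light immediately, before any fluorescence. In both strains, take only zygotes whose maternal pronucleus has already started toward the paternal one, including later ones not past nuclear envelope breakdown. Skip anything younger or ambiguous, and make another slide instead of waiting.

Image each midplane at envelope breakdown. Along a wide, length-normalized stripe, measure fixed anterior and posterior windows, subtract untagged-embryo background from each, and divide anterior by posterior. If the earliest accepted mutants look shifted or noisier, set a later cutoff for both strains and collect again.

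This advice derives from just one allele. Comparing the mean and spread of deliberately early mounts with late ones will show whether yours is sensitive.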